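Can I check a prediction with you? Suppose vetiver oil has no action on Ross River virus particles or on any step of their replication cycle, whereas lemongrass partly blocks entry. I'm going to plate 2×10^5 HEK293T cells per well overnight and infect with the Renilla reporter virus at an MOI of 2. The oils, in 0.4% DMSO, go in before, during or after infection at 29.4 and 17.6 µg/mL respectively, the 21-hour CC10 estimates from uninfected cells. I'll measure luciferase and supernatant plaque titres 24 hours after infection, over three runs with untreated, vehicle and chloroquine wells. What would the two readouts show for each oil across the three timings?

Your vehicle wells cancel the effect of DMSO, but they don't cancel the oils' own toxicity, and your CC10 values come from uninfected cells exposed for 21 hours. Could infected cells tolerate the oils less well, so that cell loss looks antiviral? Both readouts would fall together, so their agreement wouldn't exclude it. However, mimicking even a twofold inhibition would require losing about half the productive capacity, against roughly a tenth expected. A few extra hours are unlikely to bridge that gap, virus-induced damage also occurs in the vehicle wells, and nothing here suggests strong synergy. A viability reading on infected, treated wells would confirm this.

The comparison also spans more than one replication cycle. At an MOI of 2, about 86% of control cells are nominally infected at once, whereas a partial entry block leaves more cells available for a second round. Treated wells can therefore catch up somewhat once the oil is removed. That would probably narrow the difference at 24 hours without erasing it, because those cells start producing later.

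I'd expect vetiver to give luciferase and titres close to vehicle at all three timings, perhaps with a dip of around 10% after long exposure, which plaque counts won't resolve. Lemongrass should lower both most clearly when present during infection, with luciferase showing a modest effect more precisely. Pretreatment should reduce them only if the oil remains present or its effect on cells survives removal. Addition after infection should leave both near vehicle, with at most a small reduction from limiting secondary spread.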